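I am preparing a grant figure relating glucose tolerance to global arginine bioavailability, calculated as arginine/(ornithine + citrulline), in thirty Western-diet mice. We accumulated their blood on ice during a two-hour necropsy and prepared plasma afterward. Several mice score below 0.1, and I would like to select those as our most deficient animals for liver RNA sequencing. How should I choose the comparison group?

First obtain new plasma, centrifuging each mouse's blood immediately and quick-freezing the plasma for storage at −80°C. This will require another cohort.

Your ranking may reflect tube handling. Two hours on ice can drive arginine below 20 µM and ornithine above 150 µM, probably through arginase. That can produce scores under 0.1, whereas fatty diets give around 0.5.

The evidence is preliminary, so check by comparing promptly spun and held halves of several draws. Then build the figure and choose low- and high-scoring mice for sequencing from promptly processed samples only.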